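An enzymologist would naturally assume that supplying another nucleotide lets a polymerase make longer RNA. With one polymerase and a badly positioned primer, the product disappears instead, probably because the added nucleotide occupies the spot that the primer needs.

A chemist making guanidines may be equally surprised by tetramethylpiperidine. Added only as a base, it also consumes the reactive intermediate intended for a secondary amine, and the yield falls. Both additives were meant to assist, and both can claim something that another reactant requires.

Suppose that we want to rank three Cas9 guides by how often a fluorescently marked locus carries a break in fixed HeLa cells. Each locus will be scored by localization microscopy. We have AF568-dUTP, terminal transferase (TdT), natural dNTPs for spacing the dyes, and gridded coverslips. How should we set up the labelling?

The spacer is another assistant that can react in place of what it assists, which tends to suppress the wanted product.

- TdT on a cut end matches the polymerase site or intermediate.
- AF568-dUTP matches the primer or amine.
- Natural dNTPs match the extra nucleotide or base.

A cut offers just two ends, so if both receive only spacers, the locus looks intact and the guide is underrated. The chemist can switch to a noncompeting base, but whether dropping dNTPs helps here is unknown.

Don't borrow the apoptosis recipe of excess dNTPs for an hour. It misses breaks, probably because TdT incorporates the bulky dye much more slowly and some tails never acquire one. Give the dye the majority, at 50 µM against 10 µM total dNTPs, and allow about 12 hours at 37 °C in humid darkness. Treat all three guides identically, alongside a no-TdT control.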